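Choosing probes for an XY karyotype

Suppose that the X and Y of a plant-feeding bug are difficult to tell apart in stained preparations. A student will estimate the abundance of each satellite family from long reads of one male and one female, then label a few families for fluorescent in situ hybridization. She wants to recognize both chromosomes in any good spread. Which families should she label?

Most people would begin with the largest male/female ratios. These help find repeats concentrated on Y and scarce elsewhere, but a genome total discards position, whichever sequencer supplies it. Equal arrays at different sites on X and Y look unbiased, shared autosomal copies dilute real differences, and an autosomal polymorphism can rank first. The evidence for each failure comes largely from one family in a ZW frog, although the arithmetic is the same here.

Begin with the top family and two or three highly or moderately abundant families with ratios near 1. Consider the very commonest, which may be dispersed or on every centromere but do distinguish X from Y in some bugs. Hybridize to several animals of each sex, including those sequenced, and require a consistent difference in position or strength.

Will this always succeed? It will not, and the ideal mixture is unsettled. If only the biased probe works, continue with biased families, abundant ones first. If an unbiased probe works or the leader is autosomal, devote a substantial share of later probes to abundant families, whatever their ratios.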